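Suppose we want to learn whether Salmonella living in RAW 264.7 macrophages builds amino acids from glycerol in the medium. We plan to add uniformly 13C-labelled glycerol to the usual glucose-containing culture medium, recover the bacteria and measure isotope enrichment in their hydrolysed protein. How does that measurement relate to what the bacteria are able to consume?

Run the labelling both with and without glucose. The need for this follows from how enrichment arises.

To a first approximation, the 13C excess of a protein-bound amino acid equals the tracer's excess, times the fraction of that amino acid incorporated during labelling, times the share of its carbon drawn from the tracer. That last share depends on delivery through the host and on competing carbon sources. It can therefore approach zero in bacteria fully able to consume glycerol.

For Listeria in J774A.1 cells, 2.5 mM glucose leaves no detectable label, whereas glucose-free medium gives clear labelling. Whether Salmonella in RAW 264.7 cells behaves likewise has to be checked.

Give parallel infections 20 mM 13C-glycerol for six hours, with your intended glucose concentration or none, and add an unlabelled control. Compare alanine and aspartate enrichment, host viability and bacterial counts. A difference reveals a glucose effect but leaves its mechanism open.

If neither arm labels, examine the tracer, assay and cell health. If labelling is adequate with glucose, retain it. If only the glucose-free arm labels and viability holds, withdraw glucose briefly and report glycerol use under that deprivation.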